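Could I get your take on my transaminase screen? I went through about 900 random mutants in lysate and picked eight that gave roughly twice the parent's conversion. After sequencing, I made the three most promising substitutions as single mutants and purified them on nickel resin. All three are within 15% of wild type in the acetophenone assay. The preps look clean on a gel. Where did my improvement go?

Most likely your mutants make more soluble, active enzyme per culture. Lysate conversion reflects both the amount of enzyme and its activity, and assaying equal amounts of purified protein removes the first advantage. That would still be a useful gain if you plan to use lysate or whole cells.

There are three other possibilities:

- The assays may reward different things. The acetophenone assay measures an initial rate, while conversion also depends on stability, PLP retention and product inhibition. Test your purified singles with the screen's exact substrates, cosolvent, temperature and duration.
- You may have remade the wrong changes, or ones that need a partner. Revert each mutation in the best original clone to find out, including silent changes near the start codon, which can affect expression. If you chose a substitution because most hits shared it, sequence about four unselected clones too, since it may have been common in the library before screening.
- The hits may be noise if you haven't retested them. Among 900 wells, uneven growth, lysis or evaporation can produce a few apparent doublings.

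To separate these, retransform the eight original plasmids and grow them in triplicate beside the parent and your three singles. Repeat the lysate reaction at matched cell density, and run the soluble fractions on a gel, or an anti-His blot if the band is faint. A twofold dilution series of parent lysate makes the comparison much easier. Then purify the best two originals and try them in both assays.

If conversion tracks the soluble band, you have an expression or folding gain. If the purified originals win only under screening conditions, use those conditions from now on, and check stability by measuring residual activity after incubation in that buffer. If they win in both assays, do the reversions.

Should nothing repeat, retest the top 30 or so from the original screen in triplicate before making another library. Include several parent wells per plate, add about 0.1 mM PLP, and stop at 10 to 20% parent conversion so that improvements have room to show.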